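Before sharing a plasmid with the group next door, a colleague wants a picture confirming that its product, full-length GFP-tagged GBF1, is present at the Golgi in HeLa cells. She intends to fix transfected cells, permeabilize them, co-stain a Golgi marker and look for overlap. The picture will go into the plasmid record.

Fixed images become risky when they are used to decide whether a domain is needed, because a weakly targeted mutant can look normal and real targeting can vanish. Since labs see different outcomes, those comparisons need checking against the Golgi's live share of fluorescence.

Here the protein is full-length GBF1, and the only claim is that it is present at the Golgi. In HeLa cells that localization shows up both fixed and live, so live measurement would not change the answer. She should take the fixed image as planned.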